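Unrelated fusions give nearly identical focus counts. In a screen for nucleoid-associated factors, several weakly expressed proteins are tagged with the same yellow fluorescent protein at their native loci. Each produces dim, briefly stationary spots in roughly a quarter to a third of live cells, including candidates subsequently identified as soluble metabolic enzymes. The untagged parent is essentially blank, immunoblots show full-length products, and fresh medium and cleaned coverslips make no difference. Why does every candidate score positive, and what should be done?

The spots most likely come from the shared tag and how it is scored. At low expression, even unfused fluorescent protein can give apparently stationary foci. The blank parent excludes autofluorescence and dirt but cannot control for this. This background isn't seen on every setup, so measure yours.

There are three causes to separate, likeliest first:

- The tag itself is transiently immobilised. Spots should have single-molecule brightness and bleach in one step. Retag with an unrelated monomeric protein, such as mNeonGreen, or with HaloTag.
- The detector is calling fluctuations in diffuse fluorescence. Counts will fall steeply with stricter brightness and lifetime thresholds, and shuffling the frames may barely change them.
- The tag promotes clustering. Spots will be brighter and bleach in several steps. A monomerising substitution such as A206K should help if your variant lacks it.

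First, express the free yellow protein from each candidate's promoter and translation signals, since background can vary with expression. Check that brightness matches and image with identical settings. A similar positive fraction would confirm that the candidates aren't needed to produce spots. Then use those strains and the metabolic enzymes as your baseline, include a nucleoid protein of known stoichiometry to gauge your detection limit, and rescore the existing movies by intensity and dwell time.

Keep only candidates that exceed the baseline by more than replicate variation, and confirm them with a second tag and its own free-tag control. If none separate clearly, weak or brief binding remains possible, so use single-molecule tracking to compare bound fractions, or test DNA association by ChIP.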